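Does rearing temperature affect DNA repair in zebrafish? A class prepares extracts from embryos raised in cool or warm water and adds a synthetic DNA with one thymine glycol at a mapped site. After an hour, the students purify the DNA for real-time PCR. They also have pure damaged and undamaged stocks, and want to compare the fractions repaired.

**1. Where does the signal come from?**

Repaired strands amplify readily, but polymerase also passes some remaining glycols, so flanking primers overstate repair.

**2. Which design reduces that background?**

Cover the lesion with the primer's penultimate base, an A, and finish one nucleotide beyond. With non-proofreading Taq, damaged templates lag roughly five to six cycles. Proofreading enzymes leave about one.

**3. Is that endpoint always best?**

Its generality is uncertain. Test endpoints from one base before to two past the lesion on both stocks, keeping the greatest separation that leaves undamaged amplification efficient.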